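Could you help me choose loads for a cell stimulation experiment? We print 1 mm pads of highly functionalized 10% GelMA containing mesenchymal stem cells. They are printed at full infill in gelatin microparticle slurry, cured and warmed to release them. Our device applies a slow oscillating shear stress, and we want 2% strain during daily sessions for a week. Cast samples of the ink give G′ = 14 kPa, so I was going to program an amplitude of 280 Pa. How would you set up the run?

A reading like your 14 kPa comes from ink that cured as a continuous solid in a mould. Your pads cure among gelatin particles, some of which probably become incorporated and leave pores on warming. Full infill specifies only where the nozzle travels. Such pads can be over an order of magnitude softer than castings, far beyond the roughly threefold loss that modest dilution and porosity allowances predict.

Here is how I would proceed.

1. Recalculate the load before using any cells. Divide the cast G′ by 15–20 to get roughly 0.7–0.9 kPa. For a mainly elastic gel, stress amplitude is approximately G′ multiplied by strain amplitude, so 800 Pa × 0.02 gives 16 Pa. Your 280 Pa would nominally produce 35% strain and could damage the pads.
2. Treat 16 Pa as an order-of-magnitude starting point. The divisor has a narrow basis in one formulation and bath, and your pads may be softer.
3. Measure released pads alongside castings of the same ink. Use 8 mm punches between sandpaper-faced parallel plates at 37 °C, 1% strain and 0.1 rad/s. Also measure at your device's frequency, and calculate the final load from that printed modulus.
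4. Cover about three independent print batches, logging extrusion pressure. Prints vary more than castings, and at fixed stress that variation changes the strain delivered.
5. Hold spare pads and castings in your culture medium for a day at 37 °C, since phosphate-buffered saline can exaggerate swelling. Divide wet mass by freeze-dried mass. A roughly doubled ratio in pads is consistent with severe softening, although concentration-squared scaling would wrongly suggest only a fourfold loss.
6. Remeasure during the week and adjust the stress, because vigorous cell growth can soften the pads further.

Repeat the calibration if your supplier, lot or bath changes. Report the strain as a bulk value, since individual cells may experience something different.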